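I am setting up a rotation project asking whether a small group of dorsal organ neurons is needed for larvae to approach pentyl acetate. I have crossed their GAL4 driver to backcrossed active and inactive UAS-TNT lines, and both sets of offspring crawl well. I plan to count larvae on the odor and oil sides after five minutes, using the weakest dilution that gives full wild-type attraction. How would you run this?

Add two crosses, each TNT line to your background strain. Active TNT alone may impair attraction at your chosen dilution, which comparison with inactive TNT would misread as silencing. Neither backcrossing nor good crawling excludes that. The evidence comes from a different odor, so pilot your three controls across dilutions and adopt the weakest that attracts them all well and similarly. Only then test the four genotypes side by side. Silenced larvae must be significantly less attracted than both active TNT alone and driver with inactive TNT. Otherwise, you have not shown that these neurons are needed.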